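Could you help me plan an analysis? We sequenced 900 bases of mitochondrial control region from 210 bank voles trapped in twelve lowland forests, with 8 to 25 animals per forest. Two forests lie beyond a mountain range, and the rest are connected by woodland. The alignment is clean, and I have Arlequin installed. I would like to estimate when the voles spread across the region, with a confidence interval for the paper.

Start with Arlequin's spatial expansion model, but look at the curves before trusting its time parameter, τ. The model allows one peak at zero pairwise differences and one expansion peak. If your voles spread twice, it can follow whichever nonzero peak dominates each forest and still pass its fit test. Forests with the same history could then get dates several times apart.

1. Fit every polymorphic forest with at least ten sequences. Overlay the observed and expected mismatch distributions, and record any peak the fit ignores.

2. Pool the ten connected forests, even if they are differentiated, since a single forest can lose a peak by chance. Structure also creates peaks, so confirm that the pooled ones recur within forests.

3. If one nonzero peak appears consistently and the model fits, use τ and its bootstrap interval. If two recur, or the τ values form two groups, do not average them.

4. In that case, simulate one and two expansions in SPLATCHE, which may need modifying for two. Fill one grid, then seed an empty one with about 50 founders. Begin with 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2. Adjust these for voles, take the times from your peaks, and match your sample sizes.

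5. Compare your curves with the mean and 95% envelope of 1,000 replicates. Check that individual replicates vary as your forests do. Tajima's D and Fu's Fs need not be significant.

6. Date each supported peak as years = mode × g/(2μL), with g the generation time in years, μ the rate per site per generation, and L = 900. Give ranges across forests and plausible rates.

Present two dates as provisional, because this approach has had little validation. Secondary contact or old subdivision can give similar peaks, so map the haplotype clusters and seek nuclear confirmation.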